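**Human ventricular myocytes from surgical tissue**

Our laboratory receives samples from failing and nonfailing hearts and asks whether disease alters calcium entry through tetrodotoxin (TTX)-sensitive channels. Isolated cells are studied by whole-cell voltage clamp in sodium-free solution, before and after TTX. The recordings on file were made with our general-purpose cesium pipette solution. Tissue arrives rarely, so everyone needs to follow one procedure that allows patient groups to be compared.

1. **Replace pipette cesium with N-methyl-D-glucamine (NMDG⁺).** This step matters most. Internal Cs⁺ or K⁺ escapes through open Na⁺ channels, whereas NMDG⁺ cannot. Since TTX blocks that escape along with Ca²⁺ entry, subtraction leaves the two combined, and a real calcium current can appear small or missing. The archived files alone cannot show its absence.

2. **Prepare the internal solution.** Combine 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Adjust to pH 7.3 with HCl, allowing nearly one mole per mole of NMDG. Correct excess acid with Tris base, because CsOH, KOH and NaOH would restore permeant ions. Avoid salts of those metals too.

3. **Prepare one bath for all groups.** Use 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl. Measure osmolality and keep the internal solution slightly below the bath to limit swelling.

4. **Dialyze, then record from −100 mV.** This keeps Na⁺ channels available. Cover −90 to −25 mV in 5 mV steps to limit L-type overlap.

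5. **Repeat in 10 µM TTX or more.** Subtract these sweeps from control and divide by capacitance, since diseased cells may be larger.

6. **Review cells before pooling.** Opposing signals cancel in a mean. An outward difference or negative reversal suggests lingering permeant cations or drift, so extend dialysis and check stability.

7. **Confirm the current's identity.** It should be lost at a holding potential of −50 mV but persist in 100 µM Ni²⁺ and 1 µM verapamil, which distinguishes it from conventional calcium currents.

8. **Compare entire current–voltage curves cautiously.** Unmasking rests on limited mouse work at room temperature. Human myocytes show outward currents, but masking in them remains unconfirmed. When tissue permits, check by recording some cells with Cs⁺ and others with NMDG⁺ from the same sample.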